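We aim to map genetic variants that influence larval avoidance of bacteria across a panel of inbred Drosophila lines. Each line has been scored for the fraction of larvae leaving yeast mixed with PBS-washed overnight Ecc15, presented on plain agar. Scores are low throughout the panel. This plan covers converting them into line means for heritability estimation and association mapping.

Mapping will wait until the phenotype has been remeasured on nutrient agar. On plain agar, even responsive larvae stay, apparently because stationary-phase Ecc15 must restart metabolism to repel them and yeast paste alone does not suffice. The existing line differences may therefore reflect background wandering.

We will rest patches on LB agar for 30 minutes, add larvae and count departures over at least 2.5 hours. After checking a reference line on both substrates side by side, we will rescore the panel on LB with clean-yeast controls. Only those scores will enter the genetic models.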